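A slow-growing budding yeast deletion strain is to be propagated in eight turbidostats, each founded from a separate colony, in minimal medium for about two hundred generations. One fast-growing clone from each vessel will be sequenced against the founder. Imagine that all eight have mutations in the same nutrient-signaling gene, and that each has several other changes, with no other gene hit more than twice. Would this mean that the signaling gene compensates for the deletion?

That result would not establish compensation, as follows from how a clone takes over a vessel.

A turbidostat favors any increase in growth rate. A lineage can gain by counteracting the deletion, by adapting to the medium and vessel, or by doing both. Suppose one gene offers an easy route to adaptation, while any of six genes in a pathway can relieve the defect. The first could be hit in all eight clones, while eight true suppressor mutations are divided among six genes. Counting by gene would put the wrong one first.

A pattern like this is known in soft-agar selections of Listeria monocytogenes EGD-e. There, fliM mutates in rsbX-deletion escapers and in selected wild type, and the probable suppressors are spread over the SigB pathway. For yeast in a turbidostat it is a risk to test, and the reasoning supplies the steps.

1. Adaptation does not need the deletion, so evolve several independent wild-type colonies under the same regime and pick clones identically. This is the essential addition, since an unevolved reference cannot show what the vessel selects.

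2. Only new changes count, so sequence both founders along with both sets of clones. You can start with the signaling gene alone in the controls.

3. Different substitutions can have the same effect, so compare by gene. Hits in evolved wild type show that recurrence does not depend on the deletion. No hits in a few vessels only weakly favors specificity.

4. Suppression can be divided among genes, so pool the mutant clones' changes, large deletions included, by pathway. Seek convergence that would offset the defect. Demote shared genes without dropping them, since a suppressor might also benefit wild type.

5. Mutations can cooperate, so build the signaling allele, the pathway candidate and the pair into the unevolved deletion strain. Also build the signaling allele into wild type.

Measure growth in fresh cultures before new variants can spread, and credit the signaling gene if its allele alone repairs the growth defect.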